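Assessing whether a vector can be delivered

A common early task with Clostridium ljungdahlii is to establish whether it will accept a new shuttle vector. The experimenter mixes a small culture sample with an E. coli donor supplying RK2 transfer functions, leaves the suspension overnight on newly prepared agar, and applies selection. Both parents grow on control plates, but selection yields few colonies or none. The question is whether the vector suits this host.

Rejecting the vector now could mean discarding a perfectly functional plasmid. Even successful matings convert only a few recipients in a million, and water lowers that frequency. Dry agar probably helps by drawing off liquid and holding the partners together.

A fair test therefore begins with rich, nonselective 1.5% agar aged for two weeks, or dried unsealed and inverted for one to two days at 37 °C. Make it anaerobic before use. Collect about 40 mL each of recipient (OD600 0.2–0.3) and donor (0.2–0.5), wash the donor in anaerobic medium, and concentrate both into a total near 100 µL. Spread the slurry and let it dry fully during 12–20 hours of anaerobic incubation at 37 °C, without a bag. Recover the cells and embed them in selective 1.5% low-melting agarose, since new transconjugants can struggle on surfaces.

If colonies remain scarce after a week, examine the replicon, favouring pCB102 over pIM13. The benefit of drying is not established across strains, so gauge it by splitting one mixture between fresh and dried plates.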